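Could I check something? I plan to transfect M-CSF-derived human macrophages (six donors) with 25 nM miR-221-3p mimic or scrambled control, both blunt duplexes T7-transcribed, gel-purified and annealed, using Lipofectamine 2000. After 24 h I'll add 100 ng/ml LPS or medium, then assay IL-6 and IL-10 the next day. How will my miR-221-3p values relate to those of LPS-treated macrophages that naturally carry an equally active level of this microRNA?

Let's draw what we are actually delivering. T7 polymerase starts each strand with a nucleoside triphosphate, and neither gel purification nor annealing removes it. We therefore have a blunt duplex with 5′-triphosphates, the classic ligand for RIG-I, and Lipofectamine carries it into the cytosol where that sensor sits. About 23 base pairs is long enough, and 25 nM is ample in primary macrophages. We should expect type I interferon and a day of antiviral reprogramming before LPS arrives. That can shift both IL-6 and IL-10 by as much as, or more than, a microRNA's usually modest effect. Natural miR-221-3p, with its monophosphate tucked into Argonaute, gives no such signal.

Does the scrambled control rescue us? It triggers RIG-I too, so at best we measure the microRNA's effect in interferon-primed cells. Priming changes the LPS response itself, so we cannot subtract it using the medium wells, and the two sequences may not stimulate equally.

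We might also wonder whether any active mimic would disturb the response, for example by competing for Argonaute. With a clean duplex at this dose, that is probably small and largely shared by a control that also loads. It would not by itself undermine the comparison.

So our values are unlikely to match those of macrophages with equal natural miR-221-3p activity. They will reflect RIG-I priming plus LPS, with any microRNA effect on top. IL-6 will most likely be higher with both duplexes, while the direction for IL-10 is less predictable. We should switch to synthetic duplexes with two-nucleotide 3′ overhangs and no triphosphate, or at least phosphatase-treat and repurify the transcripts. Then we can compare untreated, lipid-only, scrambled and mimic cells just before LPS, confirming that IFIT1 or CXCL10 stays near baseline and that the mimic represses a known target such as p27.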